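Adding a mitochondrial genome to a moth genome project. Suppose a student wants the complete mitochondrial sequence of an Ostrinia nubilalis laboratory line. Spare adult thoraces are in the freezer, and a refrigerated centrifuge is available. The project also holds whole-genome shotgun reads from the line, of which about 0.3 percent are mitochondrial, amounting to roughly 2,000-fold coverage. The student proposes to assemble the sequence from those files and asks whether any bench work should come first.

Assemble the mitochondrial genome from the reads already in hand. Assembly depends on depth of coverage, and 2,000-fold is far more than is needed. The percentage looks poor only because a molecule of about 15 kilobases is being sequenced alongside a nuclear genome of hundreds of megabases.

Enrichment earns its place when new sequencing is required and total DNA would supply too few mitochondrial reads. The choice of fraction is then critical. In cleared thorax homogenates of this species, the 6,000 × g pellet contains much nuclear DNA, and the library should come from spinning the remaining liquid at 13,000 × g. Here, that effort would merely buy depth that the student already has.

The ordinary workflow therefore applies. Trim the adapters, give the reads to an organelle assembler with a corn borer COI gene as the seed, and subsample to a few hundredfold coverage if the program prefers it. Map the reads back to polish the consensus, annotate the genes, and leave the thoraces in the freezer.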